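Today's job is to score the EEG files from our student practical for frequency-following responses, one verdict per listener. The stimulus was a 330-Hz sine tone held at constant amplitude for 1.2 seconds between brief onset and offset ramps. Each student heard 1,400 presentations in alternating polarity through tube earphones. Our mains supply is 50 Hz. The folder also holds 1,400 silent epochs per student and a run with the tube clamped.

First I need to know which frequencies the sound contained. When a tone is sinusoidally amplitude-modulated, it has sidebands at the carrier plus and minus the modulation rate. A healthy listener can then show a detectable response at a sideband alone, so the uncontaminated sidebands need checking before anyone is scored as negative.

This tone had constant amplitude. Its steady portion contains only 330 Hz, so there are no sidebands to test, and the usual single-frequency test is right. Extra targets would just raise my threshold for nothing.

The nearest mains harmonics are 300 and 350 Hz, which leaves the target clear. I'll proceed as follows.

1. I'll average each student's trials in the time domain, separately for each polarity, and subtract one average from the other. Adding them would cancel the component I want.
2. I'll take one second from the steady portion and Fourier transform it without padding. That holds exactly 330 cycles and gives bins 1 Hz apart.
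3. I'll divide the power at 330 Hz by the mean power of the ten bins on each side. Those span 320 to 340 Hz and include no mains harmonic.
4. Provided the noise is locally flat, I'll compare the ratio with F(2, 40). One target needs no correction, so the level is 0.05 and every student's ratio must exceed 3.23 to pass.
5. I'll put the silent epochs through identical processing, expecting about one false positive in twenty. I'll also examine 330 Hz in the clamped run, where a peak would point to leakage from the equipment.

If those controls are satisfactory, students above the cutoff go down as having a response at 330 Hz. For the rest, I'll look over the noise level and the number of usable trials and record "not detected," explaining that this does not establish a hearing problem.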